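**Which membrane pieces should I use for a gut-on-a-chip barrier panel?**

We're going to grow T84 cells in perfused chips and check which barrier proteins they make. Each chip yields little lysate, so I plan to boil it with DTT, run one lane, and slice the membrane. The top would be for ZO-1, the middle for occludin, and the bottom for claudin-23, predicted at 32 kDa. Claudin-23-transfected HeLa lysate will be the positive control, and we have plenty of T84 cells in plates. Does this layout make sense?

Give claudin-23 an uncut membrane. Endogenous claudin-23 from T84 cells runs at about 130 kDa after boiling and reduction, so it could land on a piece that never meets your claudin antibody. Meanwhile, the HeLa control would give a reassuring 32 kDa band, and you might decide that your chips don't make the protein. The reason for the difference isn't known.

Since the high position rests on a single antibody and protocol, identify the band with your own reagents. You can do the setup in plates to save chips.

1. Make two T84 knockdown cultures, each with a different claudin-23 shRNA, and a third with a non-silencing shRNA.

2. Collect them three to four days past confluence. Keep them matched, as expression climbs with differentiation and a younger culture could mimic a knockdown.

3. Extract in RIPA with protease and phosphatase inhibitors, then add LDS sample buffer with 100 mM DTT.

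4. Divide each extract in two. Give one portion 10 minutes at 100 °C and just warm the other to 37 °C.

5. Load 20 μg per lane on one gel, resolve and transfer about 15 to 250 kDa, and image everything.

6. Take the band that both shRNAs reduce, wherever it is. Staining of the cells should fade as well. If the band is high only when boiled, suspect aggregation and leave out the boil. If neither shRNA changes anything, measure the transcript by qPCR before giving up on the antibody.

Then run identically prepared chip lysate beside the control and knockdown samples, pooling chips if necessary, and again view the full lanes.

If knockdown is out of reach, list every candidate band as unconfirmed, with 130 kDa as the front-runner in boiled samples, and don't score a blank at 32 kDa as absence. Either way, move ZO-1 and occludin to a second blot.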